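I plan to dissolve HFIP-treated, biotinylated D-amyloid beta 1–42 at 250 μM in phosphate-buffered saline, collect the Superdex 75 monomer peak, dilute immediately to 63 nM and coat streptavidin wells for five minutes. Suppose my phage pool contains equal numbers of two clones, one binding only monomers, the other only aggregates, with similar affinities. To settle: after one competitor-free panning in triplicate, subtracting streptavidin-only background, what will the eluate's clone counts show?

My first concern is whether the wells will really display monomer. At 250 μM in saline, amyloid beta 1–42 aggregates readily, so I expect to lose some before the column. However, Superdex 75 separates large oligomers well from the monomer peak, and immediate dilution to 63 nM slows nucleation enormously. Five minutes allows little new assembly, and once tethered, the peptides have little freedom to meet. Neighbours on one streptavidin might touch, but that is unlikely to recreate an ordered aggregate surface.

How much contamination would matter? With equal inputs and similar affinities, recovery should roughly follow the number of accessible sites for each clone. To erase the difference, aggregate sites would have to rival monomer sites. My rough expectation for a cleanly cut, promptly diluted peak is a few percent aggregate or less, with some of that peptide buried. Multivalent binding could give those aggregates extra weight, but it would have to supply an advantage of tens of times, and phage can also bind multivalently to neighbouring tethered monomers. A single round gives no opportunity for a small bias to compound.

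I also wonder whether the background truly cancels. The blank has empty biotin pockets and no peptide, whereas the coated well has some occupied pockets and a somewhat stickier surface. Subtraction could therefore remove slightly too much pocket binding or too little nonspecific sticking. Given the stated specificities and the shared phage coat, I expect a small residual affecting both clones similarly. It could shift a count near zero, but it should not reverse the ranking.

I therefore expect the monomer-binding clone to dominate the background-corrected counts, with the aggregate-binding clone at or slightly above background. No competitor is needed for that outcome, because the freshly isolated target supplies the selection. The exact ratio will depend on washing and background, and I would proceed as planned.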